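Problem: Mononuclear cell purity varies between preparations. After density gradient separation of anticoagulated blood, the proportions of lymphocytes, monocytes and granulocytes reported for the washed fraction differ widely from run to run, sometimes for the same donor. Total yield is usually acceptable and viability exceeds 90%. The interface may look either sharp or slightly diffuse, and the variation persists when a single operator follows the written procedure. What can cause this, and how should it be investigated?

The likeliest cause is variable granulocyte carryover due to blood age and temperature. As blood stands, neutrophils become activated and less dense, so they remain at the interface. Process within a consistent interval, ideally under four hours, and keep blood, medium and centrifuge at 18 to 22 °C.

Next consider harvesting and washing. Collecting too much medium brings granulocytes, while monocytes are lost on plastic and in clumps. Dilute blood 1:1, spin over 1.077 g/mL medium at 400 g for 30 minutes without the brake, take only the band, and wash in polypropylene with buffer containing 2 mM EDTA.

The measurement itself may also vary, since haematology analysers and scatter-only gates can misclassify washed cells. Separation makes neutrophils release myeloperoxidase, so peroxidase-based analysers such as the ADVIA 120 can report contaminating neutrophils as monocytes. On these, take the total from the unaffected nuclear (baso) channel and disregard the differential. Finally, donors change with exercise, infection and time of day, and inflammation can produce low-density neutrophils.

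Start by measuring one preparation three times and comparing it with flow cytometry for CD45, CD14 and CD15, or a stained cytospin. Disagreement points to the measurement. Then split one draw into duplicate gradients run immediately and after your longest usual delay, assessing them by flow or cytospin, with a whole blood differential for reference. Differences between duplicates implicate technique, and rising granulocytes implicate delay.

Expect roughly 70 to 90% lymphocytes, 10 to 20% monocytes and under 5% granulocytes. If delays are unavoidable, use CD15 or CD66b depletion, while barrier tubes help with inconsistent layering.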